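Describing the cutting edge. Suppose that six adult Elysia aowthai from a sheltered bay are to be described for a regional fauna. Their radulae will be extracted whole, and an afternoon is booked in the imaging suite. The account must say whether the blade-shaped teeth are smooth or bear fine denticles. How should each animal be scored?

In this species one radula can carry both kinds of edge, for reasons unknown. Limited material shows that an older tooth can be denticulate while the active one looks smooth, so a single tooth may mislead. Using scanning electron microscopy, take an overview and compare the active tooth with the descending teeth. Illustrate both states, with positions, if both occur, and never split species in this complex on denticles alone. Write "smooth" only after checking every visible, clean, intact edge in both limbs, and state your coverage.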